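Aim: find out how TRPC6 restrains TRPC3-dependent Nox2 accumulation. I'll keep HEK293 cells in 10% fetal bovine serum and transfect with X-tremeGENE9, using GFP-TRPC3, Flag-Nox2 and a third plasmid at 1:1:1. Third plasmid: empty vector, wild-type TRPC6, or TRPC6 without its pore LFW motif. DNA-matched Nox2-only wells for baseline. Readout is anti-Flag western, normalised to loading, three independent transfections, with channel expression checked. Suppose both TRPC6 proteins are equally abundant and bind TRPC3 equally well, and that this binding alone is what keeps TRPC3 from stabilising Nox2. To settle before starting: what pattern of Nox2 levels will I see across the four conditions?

Let's draw the chain first. Nox2 expressed alone turns over fairly readily, TRPC3 protects it from degradation, and TRPC6 removes that protection by binding TRPC3. We are assuming that the two TRPC6 proteins are equally abundant and bind equally well, so each should take the same share of TRPC3 out of action.

We might worry that the mutant assembles with functional TRPC3 into channels that still pass calcium. Disrupting the LFW motif generally makes a subunit suppress the channels it joins, so substantial current through mixed channels is unlikely, although leftover TRPC3-only channels could conduct. More importantly, current would have to contribute to the restraint to change our prediction, and we have stipulated that binding alone does the job. A current measurement would help if we later argued backwards from blot to mechanism, but it doesn't alter the expected bands.

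We should also ask whether making a third protein lowers Nox2 simply by competing for expression machinery, since empty vector matches DNA without matching translation load. That competition would have to be strong to erase the TRPC3 effect, and we would expect to see GFP-TRPC3 fall too in the planned expression check. At 1:1:1, with most transfected cells taking up all three plasmids, a modest effect is more likely.

So we should see low Flag-Nox2 in the Nox2-only wells, high Nox2 with TRPC3 plus empty vector, and Nox2 brought back towards baseline to about the same extent by wild-type and LFW-deleted TRPC6. Whether those last two reach baseline depends on how much TRPC3 remains unbound, but they should match each other.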